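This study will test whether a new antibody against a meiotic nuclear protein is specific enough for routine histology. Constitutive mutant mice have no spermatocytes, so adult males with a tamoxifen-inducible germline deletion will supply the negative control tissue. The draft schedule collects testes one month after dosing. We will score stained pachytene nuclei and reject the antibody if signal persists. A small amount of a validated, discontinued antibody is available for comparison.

The absence of spermatocytes in constitutive mutants warns that deficient cells may disappear without replacement. After a month, survivors could be undeleted cells whose genuine staining would condemn a good antibody.

Because protein loss can take only days, even without division, we will sample every second day from the final injection through day 8. Using the validated antibody, we will score negative pachytene cells and count all pachytene cells per tubule. Specificity will be judged on the earliest day with mostly negative cells and counts near those of tamoxifen-treated controls.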